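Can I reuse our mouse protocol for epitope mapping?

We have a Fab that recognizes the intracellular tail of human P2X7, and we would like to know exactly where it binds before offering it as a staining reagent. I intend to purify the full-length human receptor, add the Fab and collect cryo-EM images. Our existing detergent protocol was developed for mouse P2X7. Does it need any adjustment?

Yes. Extract with about 17 mM cholesteryl hemisuccinate (CHS) in 40 mM dodecyl maltoside. The 8 mM CHS that suffices for mouse can leave the human cytoplasmic domains, where your epitope lies, faint or invisible even though the extracellular and membrane regions resolve normally. You might then blame the Fab.

This is a working concentration with no established optimum, so run 3D classification on a small receptor-only dataset first. If the tail is often missing from particles that a gel shows to be intact, look again at CHS.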